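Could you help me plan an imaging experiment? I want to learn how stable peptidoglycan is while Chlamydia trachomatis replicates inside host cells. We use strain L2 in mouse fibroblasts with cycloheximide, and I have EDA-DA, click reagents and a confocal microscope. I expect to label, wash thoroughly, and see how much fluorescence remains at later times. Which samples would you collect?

Your wash is being asked to end labeling, and in this system it doesn't. If you inhibit MreB, which the bacteria need to make peptidoglycan, the labeled rings disappear within an hour. Take the drug away and they light up again with no new probe. Your planned samples would show a flat total for hours, but you couldn't tell whether the material was staying put or being replaced with more labeled material.

Begin by giving all experimental wells 4 mM EDA-DA for 2 hours. Wash them and fix some as your starting point.

The essential comparison comes next. Chase one group for 1 hour in plain medium and another in 125 µM MP265, then fix both. You can use 75 µM A22 instead. An hour with either MreB inhibitor costs little infectious yield. Don't substitute unlabeled D-Ala-D-Ala, because the signal returns even against an excess of it. Ampicillin also leaves some labeling, and D-cycloserine boosts relabeling.

Keep extra inhibited wells alive, wash them, and fix after 30 and 60 minutes with no drug or probe. Give fresh EDA-DA to one more washed well to confirm that synthesis restarts.

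After the click reaction, image everything at the same settings and add up the signal within each inclusion. Average brightness falls simply because inclusions grow.

If the probe-free washout wells brighten, you have detected stored or recycled label. If they don't, the label may have escaped or synthesis may not have resumed, so consult the fresh-probe well. Whenever the two chases differ, treat the plain one as net retention.

It is still an open question whether the inhibitor uncovers rapid everyday turnover or causes an otherwise fairly durable ring to break down, and these samples won't decide it. Show both chases, and title the drug-dependent drop "loss under MreB inhibition."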